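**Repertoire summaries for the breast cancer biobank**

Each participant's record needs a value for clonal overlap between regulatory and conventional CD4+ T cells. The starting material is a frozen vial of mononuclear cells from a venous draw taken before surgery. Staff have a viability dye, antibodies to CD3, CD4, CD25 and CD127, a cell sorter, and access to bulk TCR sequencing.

The customary sort takes CD25+CD127-low cells as Tregs and the remainder as conventional, which can overstate overlap when the remainder contains Treg-like CD25+CD127+ cells. That problem arises in breast tumor tissue. These vials contain circulating cells, among which that phenotype mostly marks conventional memory or activated cells. Use the customary sort.

1. Thaw and stain the cells, then gate live CD3+CD4+ singlets, because dead cells and doublets blur the subsets.
2. Collect CD25+CD127-low cells in one tube and the remaining CD4+ cells in another. Double-positive cells stay with the conventional fraction, as is appropriate for blood.
3. Rerun a little of each tube to measure purity, since slight carryover of an abundant clone can mimic sharing.
4. Sequence both tubes and record cell input and depth, because sampling affects which clones are detected.
5. Convert counts to frequencies, u and v, and calculate 2Σuv/(Σu² + Σv²) across clones. This Morisita–Horn index accounts for clone abundance.
6. Enter one value per participant with the purity and sample source, so later users know that it describes the circulating repertoire.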